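Capping with N-ethylmaleimide is meant to preserve a cell extract's free cysteine for measurement. As the reagent uses up the free form, however, more emerges from a reversible complex with pyruvate and is capped too. A real decrease can disappear, as it can whenever an assay reaches a larger pool than the one of interest.

Worked case

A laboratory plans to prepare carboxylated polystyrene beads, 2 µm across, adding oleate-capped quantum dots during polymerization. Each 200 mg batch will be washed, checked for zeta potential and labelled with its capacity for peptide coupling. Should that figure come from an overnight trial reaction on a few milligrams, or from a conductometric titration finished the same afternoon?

The quicker method uses a probe that reaches more sites than the intended reactant can, so it will count unusable sites along with usable ones. Protons here resemble the capping reagent, and groups inaccessible to peptide resemble the complexed cysteine, although no shifting equilibrium need be involved. The label would overstate capacity.

The dots widen this gap because they concentrate at the surface instead of staying inside. They probably occupy carboxyls there, while their oleate appears to add titratable groups. Loading during polymerization leaves roughly two-thirds of the dot-free capacity, and swelling about one-third, even as titration values increase. An unchanged zeta potential does not exclude the loss.

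Choose the trial reaction, using the loaded beads and a releasable reporter. Activate 5 mg with EDC/sulfo-NHS at pH 5 for an hour, and couple saturating N-APPA overnight at pH 8. Wash, cleave with 4 mM TCEP for 45 minutes, then pellet and wash twice. Read the pooled supernatants against a blank at 343 nm (ε = 8,000 M⁻¹cm⁻¹), and label the batch with nanomoles released per milligram, as a maximum for peptide.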